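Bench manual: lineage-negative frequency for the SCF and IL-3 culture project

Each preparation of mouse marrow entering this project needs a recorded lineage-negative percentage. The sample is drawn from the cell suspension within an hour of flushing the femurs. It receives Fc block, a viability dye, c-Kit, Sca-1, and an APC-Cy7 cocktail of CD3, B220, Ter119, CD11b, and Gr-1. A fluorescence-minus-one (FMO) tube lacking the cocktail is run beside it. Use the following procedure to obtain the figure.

1. Use the usual FMO control. Isotype gating and heparin become necessary when weeks in IL-3 have produced abundant mast cells, which bind antibodies nonspecifically. This sample is freshly flushed marrow, where mast cells are very rare.
2. Select live single cells, because dead cells and doublets can appear falsely positive.
3. Place the boundary at the FMO's upper edge, since that accounts for autofluorescence and spillover.
4. Apply it unchanged to the full stain, and record the percentage below it as the lineage-negative frequency.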